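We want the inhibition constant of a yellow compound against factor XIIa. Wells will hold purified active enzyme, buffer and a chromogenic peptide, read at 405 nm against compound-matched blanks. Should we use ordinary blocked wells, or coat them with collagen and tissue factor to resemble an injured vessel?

The colour might cause concern, but the blanks correct for it. More interesting is the stripped-down setting, since omitting a partner signal can hide an effect. An extract that amplifies a skin hormone, for example, can seem inactive on pigment cells grown without that hormone.

In brief arterial-shear blood perfusions, collagen alone can similarly understate factor XIIa inhibition, which may show better with immobilised tissue factor. Reports conflict, so perfusion users should check this themselves.

That effect requires a clotting system for tissue factor to stimulate. These wells contain no factor VII, platelets or fibrinogen, and the enzyme is already active.

Use the ordinary wells. Measure initial rates across a dilution series of compound at several substrate concentrations, subtract the blanks, and fit the inhibition constant.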